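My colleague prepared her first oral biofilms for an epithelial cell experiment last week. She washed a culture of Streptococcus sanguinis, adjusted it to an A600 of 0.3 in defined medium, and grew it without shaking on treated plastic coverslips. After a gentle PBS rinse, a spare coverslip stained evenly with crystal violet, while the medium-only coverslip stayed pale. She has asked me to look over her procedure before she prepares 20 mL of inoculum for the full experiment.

Her procedure is sound, and she should repeat it as written. A starting density of 0.3 would deserve a second look if she were growing Porphyromonas gingivalis alone on plastic for several days. That organism can attach poorly after heavy seeding, so it is best started at 0.01. Her organism is S. sanguinis, which forms biofilms from 0.3 in defined medium. Her stained spare also shows that the biomass survives rinsing, which is what the transfer requires.

For the full batch, she should wash the cells, resuspend them in defined medium and read the A600. The stock volume is 0.3 × 20 mL divided by that reading. If it reads 1.5, she needs 4 mL of stock and 16 mL of medium. She should keep the same incubation and gentle rinse, and again reserve one seeded coverslip and one blank for staining.

Cutting the inoculum thirtyfold would change a working preparation on the strength of another species' behavior, and nothing here calls for it.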